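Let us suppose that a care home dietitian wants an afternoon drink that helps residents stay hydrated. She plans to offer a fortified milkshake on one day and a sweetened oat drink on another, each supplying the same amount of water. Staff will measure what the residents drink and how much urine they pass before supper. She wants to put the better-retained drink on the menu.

Most of us would calculate (intake − urine)/intake and pick the higher number. But notice what happens if a resident has a watery bowel movement. The water has gone, and our formula still calls it retained. Serving both drinks to everyone fixes the comparison only if stool water losses are equal.

Carbohydrate that is not absorbed holds water in the bowel. We know that flavoured milk is partly malabsorbed by runners after prolonged exercise, sometimes with diarrhoea. Resting older people and oat drinks lie outside that evidence, so our dietitian must check both drinks and assume neither is exempt.

Have staff chart every movement during the urine collection, including consistency and approximate mass, and write zero when there is none. Without that chart, retention is only an upper bound. Then calculate, within residents, how much urine the leading drink saves and how much stool it adds.

If it adds little compared with what it saves, put it on the menu. If the amounts are similar, report the ranking as unresolved unless stool water can be measured and deducted.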